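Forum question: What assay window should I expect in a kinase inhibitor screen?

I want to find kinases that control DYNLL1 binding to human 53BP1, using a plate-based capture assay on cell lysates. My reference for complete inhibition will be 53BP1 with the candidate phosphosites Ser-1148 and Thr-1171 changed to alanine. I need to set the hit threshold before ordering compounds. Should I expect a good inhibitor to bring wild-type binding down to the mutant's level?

Best answer: Don't count on it. Your mutant will bind less, though not at background, but that gap may be beyond any inhibitor's reach. Thr-1171 is inside the second DYNLL1 anchor. Ser-1148 is five residues before the first, yet alanine there also weakens binding modestly and adds to the loss. Both changes probably damage the binding sites directly, and DYNLL1 can bind without phosphate.

Measure the phosphate-dependent window first. Run wild type, each single mutant, the double and a control with both anchors disabled. Give each a phosphatase and a mock treatment, and confirm complete dephosphorylation. If a mutant still trails equally treated wild type, the residue itself matters. If wild type falls to the level of an unchanged mutant, phosphate at that site probably matters.

For a broader phosphosite reference, first try sparing each anchor, at least five upstream residues and a small downstream margin, then verify normal binding.

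Set your threshold from mock-treated versus dephosphorylated wild type. If those two match, hold the compound order.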